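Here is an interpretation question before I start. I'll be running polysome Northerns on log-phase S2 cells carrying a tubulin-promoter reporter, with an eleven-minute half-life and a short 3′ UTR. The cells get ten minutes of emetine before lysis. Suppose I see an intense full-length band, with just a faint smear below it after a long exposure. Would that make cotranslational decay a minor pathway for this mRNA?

Best answer: That reading uses the amount of an intermediate to judge the flow through a continuously supplied pathway. The amount also depends on how long the intermediate survives, so a busy route with fast processing can look almost empty. Your intense band reflects constant replenishment by transcription, and your smear could represent a major pathway whose fragments are cleared quickly. Calling it minor would be unjustified.

You can, however, find out whether the smear contains real ribosome-bound intermediates. Enrich them by suspending transcription for approximately one half-life before the emetine, so that aging messages are no longer masked by new ones. The resulting band intensities won't measure decay rates or normal fragment levels, but they should be easier to interpret as evidence that the route exists.

Add actinomycin D at 5 µg/mL, wait eleven minutes, then add emetine at 100 µg/mL for the final ten. Compare a briefer wait and your current protocol to find the best proportion of fragments at a workable exposure. Look for shortened polysomal species recognised by a 3′ coding-region probe but missed by a 5′ probe. Then substitute harringtonine, at 2 µg/mL for five minutes, for emetine, and check that the RNA moves to lighter fractions.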